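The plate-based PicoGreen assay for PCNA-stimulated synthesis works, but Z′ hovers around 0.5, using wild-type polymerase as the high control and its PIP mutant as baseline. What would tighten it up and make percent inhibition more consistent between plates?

I would change the baseline first. The PIP mutant may retain some stimulation, and as a separate preparation it adds its own activity and dilution errors. Use wild type without PCNA to define complete loss of stimulation, keeping the mutant as a specificity check. If yours is human Polη lacking all three PIP boxes, loaded PCNA can even inhibit it, probably by obstructing the primer end, so run it with and without PCNA to see how it behaves in your assay.

1. Put 16 high and 16 low controls on each 384-well plate, or eight each for 96 wells, plus a few no-enzyme blanks. Calculate inhibition as 100 × (high − sample)/(high − low), using that plate's means.
2. Widen the window by titrating polymerase down and trying 50 to 150 mM salt, which usually suppresses unassisted synthesis most. Stop while the signal is still rising linearly.
3. Start and stop with a dispenser in the same order and at the same pace, using one enzyme dilution for both controls. Add PicoGreen with EDTA in excess over magnesium, and read after a fixed five to ten minutes in the dark.
4. Match DMSO throughout, include 0.01% Tween-20, and spin and seal the plates.

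Your existing plate maps will show where to concentrate. Edge effects suggest evaporation or temperature, gradients suggest timing, and tight but poorly separated controls mean the window is limiting.

A steady Z′ of 0.5 is already usable. Retest hits against preformed duplex DNA to catch compounds that quench or displace PicoGreen.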